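A genome analyst would naturally assume that DNA carried along by a jumping element must be long enough to map, and map to one place. Yet some genuine segments span only a few bases, and others recur in related insertions. Both requirements cause undercounting.

Someone tracking cell clones might equally trust only reads that closely match the reference genome. But one clone's reads share a sequence and can fail together, possibly through a local difference from that reference. In both fields, a sensible definition of good evidence excludes part of the truth.

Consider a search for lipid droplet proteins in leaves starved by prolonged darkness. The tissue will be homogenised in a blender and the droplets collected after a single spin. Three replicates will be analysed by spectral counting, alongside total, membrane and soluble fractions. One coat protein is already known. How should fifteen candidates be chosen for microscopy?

The step to examine is the reduction of a long list before any direct test. If admission depends on a trait that some true members lack, they disappear together. Here enrichment would correspond to length or identity, and unenriched coat proteins to the missing segments or clone. Crude algal droplets can carry a major coat protein that is unenriched against every control, perhaps owing to contamination and shedding. Leaves may do likewise, so an enrichment rule risks overlooking much of the coat.

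Merely loosening the ratio would admit many doubtful proteins, so provide a second way in. Among reproducibly detected proteins, accept the top 10% by length-normalised abundance, however unenriched. Set aside obvious contaminants such as Rubisco and fill most places from the top, without deferring to starvation induction or predicted hydrophobic anchors. Include several unenriched candidates, whose overlap with a lipid stain would show whether the concern applies to leaves. Require intact droplets and an abundant known coat protein, but use its ratio neither as a threshold nor as grounds for starting again.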